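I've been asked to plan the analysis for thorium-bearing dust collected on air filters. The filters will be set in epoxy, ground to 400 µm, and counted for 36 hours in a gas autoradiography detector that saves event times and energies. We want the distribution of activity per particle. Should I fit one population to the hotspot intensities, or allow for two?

Either fit assumes that everything with the right shape belongs in the dataset. When shape is the only entry requirement, unrelated objects get in and can form a population of their own. Biofilm software has this trouble when it scores clumps of matrix-free bacteria as biofilm simply because they are dark.

At 400 µm, my intruders could be air pockets, which can give weak false spots in sections beyond about 100 µm, probably through electrical discharge. I don't know how readily embedded filters trap air, but I could end up reporting a fictitious class of low-activity particles.

So the choice of model must wait. Pockets can't be reliably rejected by spectrum, and they would survive a test of moving the mount. I'll cut each spot's record, bright ones too, into about 25 equal periods. A rise over several hours followed by a plateau suggests a pocket, and a decline suggests dust or electronics. I'll fit only spots that are constant within counting noise, and state how many were too faint to classify.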